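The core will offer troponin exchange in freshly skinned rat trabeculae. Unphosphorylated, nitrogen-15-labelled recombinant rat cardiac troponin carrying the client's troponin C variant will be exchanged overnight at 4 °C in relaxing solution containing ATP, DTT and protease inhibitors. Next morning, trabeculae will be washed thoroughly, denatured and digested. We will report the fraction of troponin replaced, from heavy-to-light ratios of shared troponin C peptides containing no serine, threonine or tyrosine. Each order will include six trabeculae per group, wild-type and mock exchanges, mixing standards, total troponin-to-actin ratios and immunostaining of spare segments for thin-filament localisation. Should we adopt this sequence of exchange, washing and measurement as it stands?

Your ratio measures replacement provided that the heavy protein remaining is bound in place of native troponin and the displaced light protein has left. The main threat is recombinant complex lodged in the lattice or stuck elsewhere, which would inflate the result. Thorough washing removes free protein of both kinds, appreciable excess would raise troponin-to-actin above the mock value, and immunostaining would reveal gross mislocalisation. Loss of native troponin without replacement would lower that same ratio, so both directions are covered.

Troponin C could in principle swap independently of the other subunits. However, magnesium in relaxing solution supports its tight anchoring to troponin I, and efficient extraction normally requires stripping divalent cations at low ionic strength. It is therefore a reasonable reporter for the complex, and it directly measures the subunit carrying the client's variant.

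The protein can also change overnight. Freshly skinned tissue may retain kinases and phosphatases, so with ATP present the recombinant troponin need not stay unphosphorylated. That could matter for interpreting calcium sensitivity, but you are reporting the fraction replaced, from peptides with no serine, threonine or tyrosine, so phosphorylation will not divert their signal. Cold, inhibitors and DTT limit proteolysis and oxidation.

After denaturation, the shared heavy and light peptides are chemically equivalent and pass through digestion, cleanup and ionisation together, so losses largely cancel. Mixing standards expose bias from incomplete labelling or integration of the different isotope envelopes. Differences in penetration between thick and thin trabeculae are real variation in replacement, which your six preparations will sample, while the wild-type group shows whether a variant incorporates unusually.

I see little risk of a misleading replacement fraction that your existing controls would miss. Adopt the sequence as it stands.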